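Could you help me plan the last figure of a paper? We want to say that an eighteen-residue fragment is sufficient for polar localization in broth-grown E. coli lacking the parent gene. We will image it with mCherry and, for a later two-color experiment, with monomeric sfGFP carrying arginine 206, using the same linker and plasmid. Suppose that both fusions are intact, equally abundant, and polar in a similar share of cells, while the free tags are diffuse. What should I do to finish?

On those results, you should make the claim and quantify it in the ordinary way.

I would hesitate if mCherry were your only evidence. The short peptide TlsN, expressed from a plasmid in liquid-grown E. coli, produces polar foci with mCherry and next to none with monomeric sfGFP, so a red fusion can overstate what a fragment does unaided. But your green construct uses that very monomeric tag, and in the outcome you describe it localizes just as well at the same abundance. Your conclusion therefore doesn't depend on mCherry, whatever causes its effect on TlsN. Dimerizing sfGFP variants help interpret a fragment that fails as a monomer, and you have no need to build them.

Here is how I would assemble the figure.

1. Grow both fragment strains and the free-tag controls side by side, with the same medium and induction. Include the tagged full-length protein as a reference for the normal pattern.
2. Image independent cultures at the same growth stage, keeping acquisition settings fixed within each channel.
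3. Define a polar focus before counting, then score the fraction of cells that have one. Plot each culture's value so that readers can see the variation.
4. Show representative red and green fields next to the diffuse controls, and include the blot documenting intact fusions at matched levels.
5. Name the sfGFP variant in the legend, including the arginine at position 206, and give the growth and induction conditions. Mention that the host lacks the parent gene, since that excludes recruitment by the native protein.
6. Keep this figure about location. If the paper also says that the fragment performs the parent's function, support that with a separate assay.

Then title the figure with your intended statement, that the eighteen-residue fragment is sufficient for polar localization, and keep the mCherry images in it as valid evidence.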